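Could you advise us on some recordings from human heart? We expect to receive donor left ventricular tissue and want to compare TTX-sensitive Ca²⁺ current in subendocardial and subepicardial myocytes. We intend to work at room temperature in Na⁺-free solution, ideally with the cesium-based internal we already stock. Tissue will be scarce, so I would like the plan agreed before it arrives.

Plan around an N-methyl-D-glucamine (NMDG⁺) internal. Cesium, like potassium, travels outward through cardiac Na⁺ channels in your bath, and TTX subtraction combines that flow with Ca²⁺ entry. In mouse apex, cesium masks the inward current entirely, and impermeant NMDG⁺ brings it out. Applying that remedy to human cells is an extrapolation, but human left ventricle does show the outward current, and its endocardial inward current may be understated.

1. Prepare 150 mM NMDG⁺ with 4 mM Mg-ATP and 5 mM EGTA, setting pH to 7.3 with HCl/Tris base.
2. Bathe both layers in the same solution, containing 2 mM Ca²⁺ and lacking Na⁺, Cs⁺ and K⁺.
3. Depolarize from −100 mV to potentials spanning −90 to −25 mV, subtract repeats in 10 µM TTX, and compare densities.

To justify your stock, first try both internals in each layer from one isolation. This can reveal a discrepancy, though not its origin. Matching inward currents without an outward component clear cesium for those cells and voltages. If neither yields current, check your rig on mouse septal cells. If cesium gives outward current, or NMDG⁺ gives distinctly more inward current, use NMDG⁺ for the whole project.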